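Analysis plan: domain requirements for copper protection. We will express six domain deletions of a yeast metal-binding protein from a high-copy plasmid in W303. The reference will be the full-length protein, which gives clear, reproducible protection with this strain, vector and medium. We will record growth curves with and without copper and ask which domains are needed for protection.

Run the entire deletion series in W303 under the established conditions. Host choice becomes a concern when a candidate is about to be rejected for failing to rescue in a single strain. Ferredoxin, for instance, protects Hap1-defective BY4741 from copper while giving no detectable benefit in W303, so a negative of that kind calls for another background and a partially active allele. Here the full-length protein already protects W303. The host displays the effect we want to dissect, and a second strain is unnecessary.

Each plate will carry empty vector, the full-length construct and independent transformants of every deletion, at a copper dose that moderately slows the vector control. For each culture, divide the growth rate with copper by the rate without it. Calculate retained protection from those ratios as (deletion − vector)/(full length − vector), and report confidence intervals. Check abundance and localization so that an unstable or misdirected protein is not mistaken for one lacking a protective domain.

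We will call a domain required when its removal abolishes protection in W303 despite normal abundance and localization.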